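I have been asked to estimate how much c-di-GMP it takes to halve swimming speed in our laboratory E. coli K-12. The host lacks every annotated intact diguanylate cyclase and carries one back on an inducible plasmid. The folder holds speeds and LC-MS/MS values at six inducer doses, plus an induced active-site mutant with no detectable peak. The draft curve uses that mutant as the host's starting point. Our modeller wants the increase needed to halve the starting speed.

Each measurement reflects what the host makes and degrades, together with whatever the introduced protein does. The host may still make plenty, since even a cyclase pseudogene can yield an active domain downstream of its premature stop. Dead cyclase can drive a near-wild-type pool below detection and may affect swimming too. Both coordinates of my starting point could therefore be wrong.

I will measure c-di-GMP and speed in the deletion host with empty vector, alongside both add-backs and wild type with empty vector, matching inducer, antibiotic and growth phase. Then I will find the concentration at which speed is half that of the empty-vector deletion host and subtract that host's concentration. Starting from the mutant could inflate this increase, so the modeller's number must wait.

Support for such suppression is narrow, and laboratories disagree. My own comparison of mutant and empty vector will show whether it happens here. If both are undetectable, I will bound the starting concentration between zero and the detection limit and give the increase as a range.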